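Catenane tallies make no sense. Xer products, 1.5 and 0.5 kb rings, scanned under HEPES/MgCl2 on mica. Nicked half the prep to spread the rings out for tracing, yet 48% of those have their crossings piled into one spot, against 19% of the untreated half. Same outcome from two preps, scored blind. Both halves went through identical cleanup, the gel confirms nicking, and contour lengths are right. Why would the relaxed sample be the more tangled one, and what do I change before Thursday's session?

The difference is probably real. The right-handed interlinks of an Xer catenane induce positive writhe in the large ring. Once nicked, that ring can fold into a positive loop encircled by the small ring, bunching the crossings. Negative supercoiling opposes this fold, and on magnesium-treated mica small supercoiled rings trade most of their writhe for twist, so they lie open. Nicking has not changed the linkage, so the pile-ups do not mean more tangling. The mechanism is not certain, but it fits your rings and buffer.

For Thursday, I would work through these in order:

1. Trace the untreated half and stay with magnesium. Include supercoiled and nicked unrecombined plasmid to check that few supercoil crossings survive in your buffer. An open shape need not mean a relaxed molecule.
2. Check whether the scoring rule favors the untreated half. Leftover supercoil crossings can make a molecule look spread out even when its interlinks are bunched. Rescore existing images using only crossings between the large and small rings, with a fixed cutoff such as 20 nm. You can do this today, and a shrinking gap would implicate the definition, which blinding cannot protect against.
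3. See whether the piles can be resolved. Rescan several with a fresh tip, minimal force and 1 nm pixels or finer. Crossings that separate were limited by resolution, while strands that shift between frames need stronger attachment.
4. If strands move, trap the molecules as they land. Coat fresh mica with 0.001% poly-L-ornithine for a minute, rinse well, and deposit 5 to 10 ng of DNA. Run both halves. If clustering falls in the nicked sample, surface rearrangement contributed. Without polyornithine, try 2 to 3 mM NiCl2 in place of magnesium. Either surface retains more supercoil crossings and accidental overlaps, so collect extra molecules.

Report clustered molecules as their own class, since dropping them biases the tally, and assign over and under strands on those with separated crossings.

If too many remain unreadable, get the node number from a high-resolution gel of the nicked products, where Xer at psi should give a four-noded catenane. RecA coating is the fallback if you need to see individual crossings.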